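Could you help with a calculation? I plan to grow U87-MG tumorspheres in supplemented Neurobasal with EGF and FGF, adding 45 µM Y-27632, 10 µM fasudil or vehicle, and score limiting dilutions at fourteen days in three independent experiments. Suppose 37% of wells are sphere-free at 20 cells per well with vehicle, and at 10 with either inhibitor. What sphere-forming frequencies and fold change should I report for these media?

The calculation rests on the single-hit Poisson model. If each plated cell has probability f of founding a sphere, the fraction of sphere-free wells at N cells per well is exp(−fN). Since −ln(0.37) is approximately 1, the dose leaving 37% of wells empty contains one sphere-forming cell on average. That gives f = 1/20 with vehicle and f = 1/10 with either inhibitor.

One possible concern is toxicity, particularly as 45 µM Y-27632 is above the customary 10 µM, whereas 10 µM fasudil is an ordinary working concentration. Killing cells would, however, raise the number needed per well, and here that number has halved. Toxicity could conceal part of a larger benefit, but it cannot readily create this one. Moreover, any cell death is already part of the quantity requested, which is sphere formation per plated cell in each medium.

A second concern is that ROCK inhibition changes adhesion, so aggregates might be mistaken for spheres. Scoring wells as positive or negative is largely insensitive to spheres merging, and a clump of 10 to 20 cells would need to proliferate to resemble a fourteen-day sphere. Aggregation is therefore unlikely to explain a doubling when a consistent size threshold is used.

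The frequencies to report are about 1 in 20 cells (5%) for vehicle and 1 in 10 cells (10%) for both 45 µM Y-27632 and 10 µM fasudil, a twofold increase with each inhibitor. Final estimates and 95% confidence intervals should come from fitting the full dilution series across the three experiments. The result is properly described as increased sphere-forming frequency in these media, which can include improved survival after dissociation and does not by itself establish increased stemness.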